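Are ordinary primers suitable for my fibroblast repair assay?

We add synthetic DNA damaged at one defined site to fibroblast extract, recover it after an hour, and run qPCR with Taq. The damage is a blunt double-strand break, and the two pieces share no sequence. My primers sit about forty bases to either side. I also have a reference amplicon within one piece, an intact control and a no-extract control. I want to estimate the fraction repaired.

Keep your flanking primers and use standard relative quantification. Ending a primer one nucleotide past the damage helps with thymine glycol, where the strand remains continuous and Taq can copy through without any repair. Your substrate is in two separate pieces, so there is no continuous template until they are joined. Subtract reference Ct from junction Ct, then subtract the intact control's difference to get ΔΔCt. Provided both amplicons double efficiently, 2^(−ΔΔCt) estimates the fraction rejoined in the original orientation with both primer sites retained. Your no-extract control will show any background.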